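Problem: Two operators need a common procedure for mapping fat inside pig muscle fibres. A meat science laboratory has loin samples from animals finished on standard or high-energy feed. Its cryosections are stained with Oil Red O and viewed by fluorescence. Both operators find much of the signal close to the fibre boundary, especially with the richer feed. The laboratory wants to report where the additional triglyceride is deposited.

Likely cause of the pattern: Some of the edge signal may come from the stain itself. Oil Red O gives a high background that may mask droplets, and it may label membrane lipids. It tends to assign more lipid to the periphery than BODIPY 493/503 does, while finding only about half as many droplets or fewer. Agreement between operators cannot reveal an error present in all their slides.

Remedy: Make BODIPY the common procedure for locating fat, as follows.

1. Place cryosections from both diets on each slide, fix them, and label laminin and fibre type.
2. Stain with BODIPY for 20 minutes, protected from light.
3. Excite at 488 nm, keep the emission window constant and include it in the report. Complete imaging in about a day, as counts become less dependable with time.
4. Draw a band inside the laminin boundary and treat the remainder as the centre. Analyse widths of 2 µm and 5 µm.
5. Have both operators use the same thresholds. Express each region's content as 100 × stained area / region area, and list droplet size and density.
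6. Measure a minimum of 13 fibres per type per sample, adjusting this after repeated subsampling of a larger pilot set.
7. Find the coefficient of variation, 100 × SD / mean, for the same fibres in serial sections. Confirm that the feed effect is larger.
8. Test the region-by-diet interaction, accounting for animal and pen.

Verification: Stain adjacent sections with each dye. If the peripheral excess appears only with Oil Red O, do not attribute it to deposition. This check matters because the bias has only limited support, from human muscle. BODIPY may not be neutral either, so use electron microscopy for decisive claims.

If no tissue remains: Report differences in staining and note that central changes may have been missed. Whole-fibre comparisons are safer, although absolute values depend on the dye.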